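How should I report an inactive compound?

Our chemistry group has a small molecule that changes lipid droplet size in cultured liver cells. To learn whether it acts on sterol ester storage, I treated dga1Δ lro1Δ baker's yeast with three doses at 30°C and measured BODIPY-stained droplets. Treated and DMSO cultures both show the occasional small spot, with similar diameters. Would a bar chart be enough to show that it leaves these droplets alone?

I would hold off on calling it inactive. Your strain cannot make triacylglycerol, and at 30°C its droplets are too scarce and small to report disruption well. Even eliminating the assembly protein seipin has only a modest effect there, so partial inhibition by a drug could pass unnoticed.

Repeat the treatment during 24 hours of growth at 37°C. That boosts steryl ester stores, produces more droplets and turns seipin loss into a conspicuous phenotype. Seed three independent cultures per condition at OD600 0.1 in inositol-free synthetic medium plus 2% glucose, and shake at 200 rpm. Include DMSO controls, sei1Δ in the same background and a 30°C set. Make sure drug and heat together still allow viable, stationary cultures.

Plot droplets per cell and diameter histograms, because a bar hides simultaneous gains in very small and very large droplets. Report no detectable effect only if warming increased droplet counts in the DMSO cells and sei1Δ is unmistakably disturbed.

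The support for this comes from seipin complex mutants, and compounds may differ, so compare your dose series across both temperatures.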